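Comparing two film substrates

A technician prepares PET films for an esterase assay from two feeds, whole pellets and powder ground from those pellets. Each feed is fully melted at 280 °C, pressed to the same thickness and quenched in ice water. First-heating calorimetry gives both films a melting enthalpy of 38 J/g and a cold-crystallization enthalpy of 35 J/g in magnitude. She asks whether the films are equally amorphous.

These peaks arise because quenched PET crystallizes during the scan and then melts, so their difference reflects the crystals initially present. When powder is assayed as ground, this figure is insufficient, because grinding can turn mobile amorphous material rigid without raising crystallinity. Here, however, the powder was fully melted afterward, which erased that history, and both films received the same quench. The usual calculation therefore answers her question. Dividing the net enthalpy by 140 J/g gives (38 − 35)/140, or about 2% crystallinity. She can treat the films as equally amorphous and proceed.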